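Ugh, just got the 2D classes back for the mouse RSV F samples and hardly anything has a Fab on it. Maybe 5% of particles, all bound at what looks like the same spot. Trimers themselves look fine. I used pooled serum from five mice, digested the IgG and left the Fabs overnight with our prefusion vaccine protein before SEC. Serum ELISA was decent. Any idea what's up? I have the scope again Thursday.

My best bet is too little specific Fab in the incubation. Mouse serum yields little IgG, only a small fraction recognizes F, and at low concentration you see just the strongest response. ELISA can still look decent because it's sensitive and intact IgG binds bivalently.

I'd work through these in order:

- If Fab was limiting, aim for 0.5 to 1 mg per 10 to 15 µg of F in 50 to 100 µL overnight. That can take 0.5 to 1 mL of serum, so if you're short, use 3 to 5 µg of F and shrink the volume to match.
- Fab may have been lost during preparation. Mouse IgG1 binds protein A poorly and often dominates with alum, so check the flowthrough and recover it with protein G. If a nonreducing gel shows small fragments instead of a strong band near 50 kDa, shorten the digest.
- Weak Fabs may be falling off during SEC, especially with early bleeds. Run it cold and stain as the peak elutes.
- The ELISA may be counting antibodies to foldon, tags or F that changed shape on the plate. Competition with D25 and palivizumab will help establish whether you have responses to the sites you expect.

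Before Thursday, run that gel and titrate serum, purified IgG and Fab by ELISA, using an anti-kappa or anti-Fab secondary. A loss at the IgG step implicates purification, while a steep drop with healthy-looking Fab suggests low affinity. If the Fab binds well, you probably just need more.

Set up the concentrated reaction by Tuesday, alongside F with a known monoclonal Fab as a control. Put most through SEC, but dilute a little and stain it immediately. The background will be busier, but better occupancy there points to dissociation, in which case try light glutaraldehyde fixation before SEC or a later bleed.

If occupancy stays low, collect extra particles and report that site as the dominant one detected, without ruling out others.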